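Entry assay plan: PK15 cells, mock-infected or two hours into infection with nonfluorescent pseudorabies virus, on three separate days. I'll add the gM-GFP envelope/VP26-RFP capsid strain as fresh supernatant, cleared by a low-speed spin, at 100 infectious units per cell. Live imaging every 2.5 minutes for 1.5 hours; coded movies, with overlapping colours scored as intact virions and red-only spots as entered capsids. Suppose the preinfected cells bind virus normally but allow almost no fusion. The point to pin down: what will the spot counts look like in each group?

Both groups should collect similar numbers of two-colour spots at first. In mock-infected cells, red-only spots will then rise steadily and gather around the nucleus. In preinfected cells, most capsids will remain in two-colour spots at the periphery, and the red-only count will stay low and nearly flat.

At 100 infectious units per cell, a rough expectation is tens to hundreds of visible particles per cell, depending on adsorption, the particle-to-infectivity ratio and the depth imaged. Fusion separates the capsid from gM-GFP, which disperses in the membrane. Red-only spots should begin appearing in mock cells within roughly 10 to 20 minutes and accumulate over the following hour. Where fusion is blocked, the labels stay together, including on any virions taken up intact. The first virus is nonfluorescent, and 1.5 hours is too short for appreciable new VP26-RFP to confuse the count.

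Could capsids that already lack green be mistaken for entry? They would have to make up much of the inoculum to obscure this result. Virus released into the medium is predominantly enveloped, gM is a regular envelope component, and fresh, gently cleared supernatant avoids the damage and naked capsids that come with freeze-thawing or cell lysis. Some particles will be too dim in green to score, but these should be a minority. Both groups receive the same inoculum and bind it equally, so those particles add a similar background to each, visible in the earliest frames. They cannot produce a rising red-only fraction in mock cells alone.

Plot two-colour and red-only counts per cell over time, along with the red-only fraction of all capsids, using the three days as replicates. The curves should start together and be clearly separated by 90 minutes, with similar binding but far fewer entered capsids in the preinfected cells.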